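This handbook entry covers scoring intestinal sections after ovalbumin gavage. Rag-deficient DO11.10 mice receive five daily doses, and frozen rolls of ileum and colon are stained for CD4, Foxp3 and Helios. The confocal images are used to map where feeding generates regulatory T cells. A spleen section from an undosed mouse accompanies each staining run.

Scoring every Foxp3+ nucleus as induced could overstate gavage's effect. Undosed intestine can exceed wild-type Foxp3+ percentages among CD4+ cells, although the thymus has essentially none and the spleen few.

1. Image matching segments from undosed littermates, because each tissue has its own baseline.
2. Match their diet, because food partly determines that baseline.
3. Subtract baseline percentages and cell densities, since percentages alone hide sparse populations.
4. Assess origin by examining thymus, because background cells look thymic by Helios, Neuropilin-1 and demethylation.
5. Verify this pattern in your colony, since findings differ between laboratories.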